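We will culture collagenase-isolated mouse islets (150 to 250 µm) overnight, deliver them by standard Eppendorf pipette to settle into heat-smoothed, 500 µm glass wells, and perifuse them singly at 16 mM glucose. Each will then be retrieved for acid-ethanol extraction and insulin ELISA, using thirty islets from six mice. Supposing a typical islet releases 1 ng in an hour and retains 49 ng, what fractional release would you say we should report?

Fractional release expresses secreted insulin as a share of the total available. Because the islet is extracted after perifusion, that total is the released insulin plus the retained insulin, here 1 + 49 = 50 ng.

The calculation would mislead if pipetting damaged enough cells to leak insulin into the perifusate or to lose a substantial part of the islet before extraction. The handling described makes that unlikely. The wells are two to more than three times the islet diameter, their edges are smoothed, and the islets settle in without being forced. Transfer by standard pipette is routine for islets, and overnight culture allows recovery from isolation. Retrieval comes after secretion has been collected, and the cells are about to be lysed in acid-ethanol anyway, so a few injured surface cells would have little effect. Even losing 5% of the retained insulin would move the result only from 2.0% to about 2.1%.

The supposed values are also plausible for a mouse islet of this size in stimulatory glucose. For the full dataset, calculate the fraction for each islet, average within each mouse, and report the mean and spread across the six mice, since these are the independent biological replicates.

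For the typical islet, report a fractional release of 1/50, or 2% of total insulin content per hour at 16 mM glucose.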